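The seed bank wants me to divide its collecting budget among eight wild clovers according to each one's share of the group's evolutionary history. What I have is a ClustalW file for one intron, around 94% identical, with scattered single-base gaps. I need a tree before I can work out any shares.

Shares depend on relative branch lengths, so I will start with a column-wise indel model, whose advantage on scores including those lengths can outlast alignment errors. I cannot extend that trust to its groupings. ClustalW merges unrelated bases even at this identity, creating false histories that can make topology slightly worse than with gaps as missing. I will run that treatment too, prefer it for groupings, and compare budgets. Evidence is thin, so if they differ, I will simulate similar introns, strip and realign them, and see which treatment better recovers the known shares.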